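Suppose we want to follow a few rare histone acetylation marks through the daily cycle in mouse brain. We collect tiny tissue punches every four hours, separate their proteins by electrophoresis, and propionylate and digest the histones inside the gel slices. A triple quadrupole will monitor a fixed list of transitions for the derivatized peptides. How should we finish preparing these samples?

Your instrument will see only the forms you target, so anything unlabeled is silently lost. With peptides from gel, the familiar hour with 1% phenyl isocyanate leaves labeling incomplete, and you should not count on time alone to rescue it. In a fume hood, add 3 µl of fresh 5% (v/v) reagent in acetonitrile to 10 µl of peptides buffered at pH 8.5. Give it 90 minutes at 37 °C. Because this recipe has support from just one laboratory, monitor both labeled and unlabeled forms in a practice slice first.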